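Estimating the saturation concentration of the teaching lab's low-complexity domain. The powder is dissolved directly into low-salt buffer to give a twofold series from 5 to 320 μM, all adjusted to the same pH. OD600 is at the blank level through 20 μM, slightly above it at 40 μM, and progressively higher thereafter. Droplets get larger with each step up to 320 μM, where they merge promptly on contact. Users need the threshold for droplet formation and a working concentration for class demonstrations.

Read this series in the ordinary way. Weak turbidity becomes misleading when a sticky domain stalls at high concentration as tiny droplets that cannot fuse, leaving a heavily loaded well looking almost clear. Here the droplets grow throughout the series and still merge at the highest concentration. Growth has not stalled, so the faint signal at 40 μM can be taken to lie near the threshold.

1. Subtract the buffer blank from each reading, because the plate and liquid contribute some signal of their own.
2. Take 20 to 40 μM as the initial bracket. Confirm that droplets are absent at the lower value and present at the upper one, since a microscope can detect sparse droplets that the reader misses.
3. Prepare replicate wells in 5 μM steps across the bracket, because twofold spacing gives only a coarse estimate. Keep buffer, pH, temperature and incubation time constant, as each can shift the apparent onset.
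4. Report the threshold as lying between the last well without droplets and the first with them. An interval reflects the precision of the series.
5. If a single value is needed, centrifuge an equilibrated cloudy sample at the same temperature and measure protein in the supernatant. The dilute phase is at the saturation concentration.
6. Use 160 to 320 μM for demonstrations, as supplies allow. The equilibrium droplet volume fraction is (C − Csat)/(Cdense − Csat), where C is the total concentration, Csat the saturation concentration and Cdense the concentration inside droplets. More protein therefore gives students more material to watch.
7. Prepare demonstration samples fresh and view them at the age used for the series, so that they behave comparably. Repeat the series if the salt, pH, construct or preparation changes, because the threshold belongs to those conditions.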